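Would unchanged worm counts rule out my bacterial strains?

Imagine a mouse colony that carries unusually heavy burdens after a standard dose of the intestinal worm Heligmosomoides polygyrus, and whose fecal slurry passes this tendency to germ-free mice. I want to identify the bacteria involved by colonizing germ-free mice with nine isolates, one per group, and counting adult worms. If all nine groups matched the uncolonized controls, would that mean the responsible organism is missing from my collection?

No. It would mean that none of the nine was enough by itself in those hosts on your schedule. Responding to slurry doesn't guarantee that a mouse can respond to one active member of it.

This is known from mouse malaria, where whole cecal contents make germ-free mice susceptible, but a Bacteroides isolate that works in vancomycin-treated mice from the susceptible colony does not. The isolate probably needs companion species, although dosing or immature immunity might explain the failure. With worms, the same kind of false negative is a possibility you should test.

See whether an antibiotic brings your colony's worm burden down and also depletes the nine candidates. If so, treat colony mice, withdraw the drug, and gavage each isolate separately before giving larvae. Eight daily doses, as used for malaria, is a sensible starting schedule. You need untreated and antibiotic-only groups from that same colony, and counts must stay low in the latter. A strain that pushes counts back toward the untreated level is a hit.

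Keep all nine, and try this before you go looking for new isolates.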